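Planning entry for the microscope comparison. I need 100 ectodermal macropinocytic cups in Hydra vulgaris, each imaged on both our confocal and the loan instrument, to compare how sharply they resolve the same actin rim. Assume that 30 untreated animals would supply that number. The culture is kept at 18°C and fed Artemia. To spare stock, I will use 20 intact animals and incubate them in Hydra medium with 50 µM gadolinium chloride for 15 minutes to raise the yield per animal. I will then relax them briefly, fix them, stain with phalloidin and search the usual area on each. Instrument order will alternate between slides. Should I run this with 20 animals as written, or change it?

Thirty untreated animals supplying 100 cups corresponds to about 3.3 cups each. Twenty animals must supply five each, so the treatment has to raise the yield by at least half. The main issue is whether gadolinium should push cup formation in that direction and by that much.

Gadolinium blocks stretch-activated cation channels, and it might be expected to suppress uptake in cells where calcium entry drives macropinocytosis. Hydra ectoderm, however, is an epithelium held under tension, and stretch tends to oppose the membrane ruffling needed to build a cup. Blocking the channels that signal stretch should mimic a slacker tissue and release that restraint. Intact animals retain their normal tissue tension, so there should be a restraint to release. A 50 µM dose is in the usual blocking range, and 15 minutes is sufficient for actin structures that form within minutes. A 1.5-fold rise is a modest demand on such a mechanism.

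Cups are transient, so a long delay after treatment could lose the gain, but the relaxation is brief and fixation follows directly. Phosphate can precipitate gadolinium, but ordinary Hydra medium is not phosphate-buffered. The short exposure also limits general toxicity, and neither culture at 18°C nor Artemia feeding is unusual. Searching the usual area keeps the yield comparable with the untreated estimate.

Treatment could alter cup size or actin density, which would matter in a study of normal morphology. Here the same fixed rim is imaged on both instruments, so each cup serves as its own control. Bleaching could penalise the second image, but alternating the order distributes that penalty between the microscopes. Several cups coming from one animal is likewise harmless to a paired comparison of optics.

Run it with 20 animals as written. Gadolinium is likely to raise the yield enough to provide 100 cups, although the size of the gain is less certain than its direction. The paired imaging should give a fair comparison of the two instruments.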